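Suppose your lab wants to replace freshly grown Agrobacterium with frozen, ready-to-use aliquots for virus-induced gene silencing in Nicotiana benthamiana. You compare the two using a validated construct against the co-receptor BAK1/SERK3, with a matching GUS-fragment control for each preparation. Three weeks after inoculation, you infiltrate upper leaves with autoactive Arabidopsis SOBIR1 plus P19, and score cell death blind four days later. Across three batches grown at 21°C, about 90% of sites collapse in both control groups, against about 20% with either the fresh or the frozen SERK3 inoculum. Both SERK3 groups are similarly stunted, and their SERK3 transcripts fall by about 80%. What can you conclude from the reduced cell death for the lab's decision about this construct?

Your control sites collapse about 90% of the time with either preparation, so the challenge works, and frozen inoculum does not suppress death by itself. With the SERK3 construct, both preparations bring collapse down to about 20% and lower the transcript by about 80%. That agreement holds over three batches with blind scoring.

Could something else in the procedure produce it? The virus and the first dose of Agrobacterium can both stimulate defences, and thawed aliquots may carry dead cells and cryoprotectant. But each GUS control shares those features with its partner, and still collapses normally.

P19 deserves a moment, because it suppresses silencing as well as boosting expression, and could let SERK3 recover locally. That would tend to restore death, however, and it would apply to both preparations. It cannot readily explain the protection you see.

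Then there is the knockdown itself. SERK3 serves in brassinosteroid signalling and bacterial perception, so silenced leaves differ in growth and might take up or express the SOBIR1 construct differently. Reduced death could therefore partly reflect less SOBIR1 protein, although a signalling requirement for the co-receptor is entirely plausible. This would matter if you were claiming a mechanism. Your question is whether freezing changes how a validated construct performs, and the transcript measurements answer that independently of cell death, with the matching stunting in support.

Finally, a strong inoculum could conceal some loss of viability, because the virus spreads once it is established. That limits extrapolation to lower doses or longer storage, but it takes nothing away from the result at your working conditions.

I would switch to frozen aliquots for this construct, keeping the inoculum density and storage time within the range you tested. The reduced death shows that they reproduce the functional effect of fresh cultures to the resolution of your assay. I am confident in that decision, and it needs no further experiment.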